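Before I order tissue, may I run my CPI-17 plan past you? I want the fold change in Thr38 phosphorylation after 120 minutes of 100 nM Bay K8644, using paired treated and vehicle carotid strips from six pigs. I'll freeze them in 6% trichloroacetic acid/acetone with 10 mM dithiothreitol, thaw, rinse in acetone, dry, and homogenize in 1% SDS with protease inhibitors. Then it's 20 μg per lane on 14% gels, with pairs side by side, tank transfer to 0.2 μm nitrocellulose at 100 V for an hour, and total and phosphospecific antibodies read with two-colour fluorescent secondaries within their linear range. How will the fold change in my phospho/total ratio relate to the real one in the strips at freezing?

Your ratio will track the tissue provided the phosphate survives extraction and any later losses are proportionate between paired strips. The first thing I considered was the absence of phosphatase inhibitors from your homogenization buffer, since Thr38 can be dephosphorylated quickly in living muscle. However, freezing stops that turnover, trichloroacetic acid in acetone denatures the enzymes as the tissue thaws, and they then go straight into 1% SDS. Enough activity to shift your result is unlikely to survive, and phosphothreonine itself tolerates this acid treatment well.

The second possibility is losing the phosphoprotein on the gel or blot. CPI-17 is only about 17 kDa, so it could run off a low-percentage gel or pass through a coarse membrane. Your 14% gel and 0.2 μm nitrocellulose suit that size, and an hour of tank transfer is reasonable. Some protein may still escape, but to bias the fold change, the relative recovery of phosphorylated and total protein would have to differ between neighbouring lanes. A single phosphate has little effect on transfer of an SDS-coated protein, and even a constant preference for one form would cancel between treated and vehicle samples. Near-complete loss is unlikely, especially as CPI-17 is abundant in arterial muscle.

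Finally, resting phosphorylation may be low, so a faint vehicle band could make the fold change sensitive to background subtraction. That matters mainly near the detection limit, and keeping both channels within their linear range addresses it.

I would order the tissue. Your treated-to-vehicle fold change in phospho/total signal should approximate the real fold change at freezing, within ordinary blotting error and without a substantial systematic bias. Use primaries from different host species for the two colours and calculate the fold change within each pig. The result will describe relative phosphorylation at 120 minutes, rather than the absolute fraction phosphorylated or any earlier peak.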